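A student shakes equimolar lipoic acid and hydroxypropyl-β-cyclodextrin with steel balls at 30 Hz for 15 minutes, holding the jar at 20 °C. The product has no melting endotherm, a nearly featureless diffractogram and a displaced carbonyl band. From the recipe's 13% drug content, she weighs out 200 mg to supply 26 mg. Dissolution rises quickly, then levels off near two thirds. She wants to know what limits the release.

Such a curve arises from two factors: apparent fraction released = fraction of intact drug dissolved × (actual loading / nominal loading). Impacts can degrade lipoic acid even in cooled jars, plausibly by a third or more, while DSC, diffraction and infrared still suggest complexation. Complete dissolution would then read as about two thirds.

Separating the factors requires measuring loading, since losses are too poorly established to assume. Assay the powder by HPLC beside an unmilled control, then use powder mass = dose / measured loading. If much is missing, try spray-drying or freeze-drying.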